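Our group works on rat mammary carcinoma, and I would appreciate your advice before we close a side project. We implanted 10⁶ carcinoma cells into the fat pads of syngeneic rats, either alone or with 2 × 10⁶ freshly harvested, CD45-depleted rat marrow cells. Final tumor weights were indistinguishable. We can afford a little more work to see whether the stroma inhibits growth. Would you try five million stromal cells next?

Going higher could lead you to discard active cells. In mice, fresh marrow stroma can inhibit tumors at one cell per ten tumor cells, barely help at one per one, and do nothing at your ratio. Go down first. Hold the carcinoma dose steady and compare 0, 10⁵, 10⁶, and 2 × 10⁶ stromal cells, treating 10⁵ as the key group. The mouse evidence is mixed and may not transfer, so let this titration decide for rats. Replicate any benefit, and report a negative only for the doses covered.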